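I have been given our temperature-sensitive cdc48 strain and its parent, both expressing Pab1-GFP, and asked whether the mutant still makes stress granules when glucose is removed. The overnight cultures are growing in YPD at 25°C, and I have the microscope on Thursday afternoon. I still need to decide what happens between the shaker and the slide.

My instinct is an hour at 37°C, but that alone can suppress granules, and I might blame Cdc48 for it. I'll resuspend both strains in prewarmed 37°C YPD for 10 minutes, then starve them warm for 10 and image. These timings aren't widely tested, so I'll check that the heated parent responds about as well as a portion left at 25°C. If its foci are scarce, I'll cut the heating instead of starving longer, as granules can start fading by 30 minutes. Should the mutant look normal, an hour at 33°C is my next attempt.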